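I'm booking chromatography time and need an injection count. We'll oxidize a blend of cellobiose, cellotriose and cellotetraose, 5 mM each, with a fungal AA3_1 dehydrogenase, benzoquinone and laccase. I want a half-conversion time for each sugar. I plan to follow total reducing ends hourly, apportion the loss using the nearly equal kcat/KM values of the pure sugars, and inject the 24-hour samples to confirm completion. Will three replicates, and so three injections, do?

The count depends on which quantities you observe and which you calculate. You would be dividing a total among competitors according to how each performs alone. Whenever that is done, the assumed shares come back out as the result, and replication can't expose an error in them.

Your three half-times would agree by construction, and the final injection couldn't contradict them, because a finished reaction looks the same whichever sugar went first. Yet one AA3_1 enzyme oxidizes cellotetraose fastest in a blend while handling these sugars about equally in isolation. The finding is unexplained and thinly supported, but if it applies, your half-time would be too long for cellotetraose and probably too short for cellobiose.

Matching efficiencies don't establish matching consumption, so budget for following each sugar and acid during the actual conversion. Run the blend and the three single sugars in triplicate, giving the blend three times as much of both enzymes to keep the dose per reducing end constant. Sampling at 1, 3, 7 and 24 hours makes 48 injections on a hydrophilic interaction column. Add calibration runs for all six compounds, and a pilot to confirm that those times bracket half conversion. Then read each half-time from that sugar's own curve in the blend.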